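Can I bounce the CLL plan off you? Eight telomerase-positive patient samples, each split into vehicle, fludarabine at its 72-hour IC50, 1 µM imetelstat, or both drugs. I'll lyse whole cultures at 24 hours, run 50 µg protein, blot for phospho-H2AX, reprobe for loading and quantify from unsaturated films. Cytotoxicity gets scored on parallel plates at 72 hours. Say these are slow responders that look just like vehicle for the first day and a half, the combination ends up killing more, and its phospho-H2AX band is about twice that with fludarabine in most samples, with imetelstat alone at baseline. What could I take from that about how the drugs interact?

Phospho-H2AX reports kinase signalling at damaged DNA, whatever caused the damage. Apoptotic fragmentation produces a strong signal, so a combination that simply killed more cells could double the band without altering drug-induced damage. That would require extra cells to be fragmenting their DNA at 24 hours. Fragmentation accompanies the execution of apoptosis, with shrinkage and other visible changes occurring within a few hours, yet these cultures resemble vehicle until about 36 hours. A small early population is possible, but is unlikely to explain the doubling. Spontaneous CLL apoptosis is represented in the vehicle lane, and lysing whole cultures avoids selective cell loss.

A second possibility is that the band merely sums two independent effects. Imetelstat alone is at baseline, however, so without an interaction the combination should resemble fludarabine alone. A doubling on unsaturated, loading-corrected films argues against simple addition.

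The reasonable reading is that imetelstat enhances fludarabine-induced DNA damage signalling in most samples, ahead of overt death, consistent with sensitisation contributing to the greater killing at 72 hours. Impaired repair is a plausible explanation, although one time point cannot separate slower repair from more lesions or stronger signalling. Telomere shortening is implausible within a day in largely non-dividing cells. A fludarabine washout time course with comet assays would test repair, a mismatched oligonucleotide would help test telomerase dependence, and a dose matrix would be needed to claim formal synergy in killing.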